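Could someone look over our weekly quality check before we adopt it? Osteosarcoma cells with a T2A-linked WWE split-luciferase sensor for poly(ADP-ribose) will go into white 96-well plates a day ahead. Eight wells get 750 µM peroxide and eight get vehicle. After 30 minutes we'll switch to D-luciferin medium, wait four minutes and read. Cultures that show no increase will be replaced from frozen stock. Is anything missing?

**Best answer:** You're using a chemical with many targets and judging its effect through machinery that has to keep working in its presence. If that machinery falters, the loss gets blamed on the process you meant to measure. People studying nuclear import meet this with importazole: it can lower the total amount of their tagged protein, possibly by hindering plasmid expression, so import looks more impaired than it is.

Your vulnerable step is light production by luciferase. Healthy cultures could fail every week, and so could their replacements.

The sensor has a narrow useful range for a 30-minute peroxide exposure, about 12.5 to 50 µM. Beyond it the light is suppressed, with oxidative interference the suspected reason. Before adopting the check, run a twofold series from about 3 to 200 µM at your own density and in your own medium, as these may shift the ceiling. Pick a dose on the ascending side, which will probably be near 25 µM. Add matched cells with the nonbinding R163A WWE mutation, and define a pass as an increase over vehicle in the sensor with no change in the mutant.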